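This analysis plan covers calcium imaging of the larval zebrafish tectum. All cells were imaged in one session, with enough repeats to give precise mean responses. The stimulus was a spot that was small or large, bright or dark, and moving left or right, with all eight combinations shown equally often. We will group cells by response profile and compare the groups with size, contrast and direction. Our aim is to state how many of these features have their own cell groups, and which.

We will take the feature subset that maximises adjusted mutual information between spherical k-means clusters and assignments to the nearest signed feature. That maximum can undercount when correlated variables or variation between pooled sessions merge real clusters. Our fully crossed features are uncorrelated, and our precise responses come from one session, so neither source of merging applies. After centring, normalising and mirroring responses, we will confirm clustering against category-free simulations and jackknife the peak. We will then report its feature count and identities directly, without a separate counting analysis.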